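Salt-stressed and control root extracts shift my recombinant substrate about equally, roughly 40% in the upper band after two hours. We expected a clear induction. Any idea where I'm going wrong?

My best bet is that two hours is too long, and both reactions have reached a plateau that hides a difference in rate. Sample at 0, 2, 5, 10, 20 and 60 minutes, with your usual amount of extract and a fivefold dilution, then compare the gain over time zero while it is below about 20 percentage points.

1. If the early rates differ, it was the plateau. Levelling off at 40% can reflect ATP depletion, opposing phosphatases or partly misfolded substrate. Use 1 mM ATP with creatine phosphate and creatine kinase, plus 20 mM β-glycerophosphate and 1 mM vanadate.
2. If the upper band is there at time zero, the substrate may have been phosphorylated during expression, which can happen even in E. coli and masks induction. Run it alone with and without phosphatase. If the band collapses, dephosphorylate the batch, repurify to remove the phosphatase, and recheck before repeating.
3. If the rates match, you may have missed or lost the activation. Salt-responsive MAPKs and SnRK2s often peak within minutes, so harvest at 5, 15 and 30 minutes and extract with phosphatase inhibitors. Handling also activates MAPKs, so freeze control roots immediately. A phospho-ERK blot is a handy check on both problems.
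4. Other kinases may dominate the signal. Try 2 mM EGTA to suppress CDPKs, unless your candidate needs calcium, or immunoprecipitate your kinase.

Include a no-ATP lane with desalted extract and a phosphatase-treated sample to confirm that the upper band is phosphorylation. If the rates still match, an in-gel kinase assay can reveal one induced kinase among constitutive ones, although salt may simply not change activity towards this substrate.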